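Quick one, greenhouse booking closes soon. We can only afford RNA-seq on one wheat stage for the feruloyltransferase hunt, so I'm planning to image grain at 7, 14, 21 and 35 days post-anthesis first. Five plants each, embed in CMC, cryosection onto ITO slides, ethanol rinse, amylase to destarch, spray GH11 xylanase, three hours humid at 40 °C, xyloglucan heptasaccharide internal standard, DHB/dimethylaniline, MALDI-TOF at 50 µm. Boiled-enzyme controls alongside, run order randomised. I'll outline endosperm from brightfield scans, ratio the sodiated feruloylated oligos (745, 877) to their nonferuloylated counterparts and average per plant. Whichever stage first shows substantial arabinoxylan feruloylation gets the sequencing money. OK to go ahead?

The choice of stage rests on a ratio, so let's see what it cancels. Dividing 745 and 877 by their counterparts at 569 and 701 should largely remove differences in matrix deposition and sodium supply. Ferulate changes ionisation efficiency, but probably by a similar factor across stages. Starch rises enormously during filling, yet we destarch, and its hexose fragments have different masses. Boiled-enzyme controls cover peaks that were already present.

What neither the ratio nor those controls can remove is another xylanase product at the same mass. Could the digest contain one? Arabinoxylan also carries acetyl esters, which survive an ethanol rinse. A pentose plus an acetyl adds 132 + 42 = 174 Da, just two short of a feruloyl group. Singly acetylated chains of five and six pentoses therefore fall at 743 and 875, and their M+2 isotopes land about 0.01 Da from our targets, too close for a routine TOF to separate.

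Those isotopes are only about a tenth of their parents, but we are looking for onset, when true ferulate signal is at its weakest. If young walls are heavily acetylated, as is plausible for freshly made polymer, most of 745 and 877 could come from acetylated chains. We would read that as early feruloylation and sequence the wrong stage. Alkali cannot clear the interference, since it removes ferulate too, but a selective esterase can.

I would book the greenhouse and spray acetylxylan esterase together with the xylanase at every stage, first checking on a feruloylated standard that it leaves ferulate attached. Use enough to abolish 743 and 875 in the youngest grain, and let the ratios from those deacetylated sections decide where the sequencing money goes.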